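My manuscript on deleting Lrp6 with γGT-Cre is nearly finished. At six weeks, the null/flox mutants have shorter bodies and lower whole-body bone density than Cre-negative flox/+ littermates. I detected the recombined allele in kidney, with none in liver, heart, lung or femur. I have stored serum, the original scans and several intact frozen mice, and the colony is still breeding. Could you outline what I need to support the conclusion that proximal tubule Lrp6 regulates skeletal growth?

Your priority is to examine the spine. Both headline measurements include it, and γGT-Cre can recombine there while the femur remains negative. Vertebrae come from somites, spinal cord from neural tube, and limb bones from lateral plate mesoderm. A brief embryonic burst of Cre can permanently alter one lineage and spare another.

1. Take spinal radiographs of mutants and controls, however normal they appear. Record wedging and fusion, score newborn tails for curling, and give frequencies for each genotype. Focal defects present at birth point toward a developmental cause, especially as Lrp6 is needed for axial development.
2. Repeat the excision assay in several mutants, including any with deformities. Collect cortex, long bone, lumbosacral vertebrae, cord and tail vertebrae separately, and add intestine and endocrine organs. Look for germline deletion in ear or muscle, because tail may reflect regional activity. Make sure the assay distinguishes the newly excised allele from your inherited null.
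3. Reanalyze the scans by region and measure femur length. A positive spine makes body length and whole-body density potentially confounded. Deficits in excision-negative limbs, together with altered serum minerals and hormones, would make a stronger case for a systemic effect.
4. Map any spinal activity with a reporter in embryos and adults, and determine whether those cells express Lrp6.
5. Add Cre-negative null/flox littermates. Your current comparison also includes the effect of losing one copy throughout the body.
6. Repeat the key measurements with another proximal tubule driver or an adult-induced one. A defect that vanishes despite similar renal dysfunction suggests an extrarenal or developmental origin.

This concern rests on bulk spine tissue and a single floxed gene, with the responsible cells unidentified. Your mice could have local effects, renal effects or both. If you submit without sampling the spine, list the tissues you tested and say that axial deletion has not been ruled out.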